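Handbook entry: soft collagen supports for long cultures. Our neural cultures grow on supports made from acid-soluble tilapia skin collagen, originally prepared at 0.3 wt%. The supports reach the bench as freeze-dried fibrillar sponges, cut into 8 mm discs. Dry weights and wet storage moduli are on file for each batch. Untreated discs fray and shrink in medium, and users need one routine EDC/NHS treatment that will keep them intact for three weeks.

The NHS:EDC ratio needs special care when dissolved, acidic tilapia collagen is gelled directly and the dose must set its stiffness. That job calls for a ratio of 0.1, about 22–100 mM EDC, and no neutralization. These discs are already fibrillar solids. The reagents only have to reinforce an existing network, so use an ordinary buffered bath at a ratio of 0.5.

1. Weigh the discs and allow 50 mL of bath per 100 mg, so that batches receive comparable treatment. Reserve some untreated discs as controls.
2. Soak the discs for 30 minutes in 50 mM MES at pH 5.5, easing out bubbles so that liquid reaches every pore. Avoid Tris, glycine and acetate, which interfere with coupling.
3. Let the reagent bottles reach room temperature before opening them, because moisture degrades EDC.
4. Dissolve 192 mg of EDC hydrochloride and 58 mg of NHS in 50 mL of fresh MES buffer, giving 20 and 10 mM. Do this just before use, since EDC hydrolyzes in water.
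5. Immerse the discs and rock gently for four hours at room temperature, so that the centers react as well as the edges.
6. Wash twice for one hour in 0.1 M disodium hydrogen phosphate to hydrolyze remaining active esters.
7. Rinse four times in water for 15 minutes each, because leftover reagents can harm cells.
8. Disinfect in 70% ethanol for 30 minutes, rinse thoroughly in sterile PBS, and equilibrate overnight in medium to remove the last of the solvent.
9. Measure the wet modulus again, since crosslinking usually stiffens a sponge.
10. For each new lot, hold treated and control discs in medium at 37 °C for three weeks and compare their diameters and edges. If treated discs still fray, raise both reagents together and repeat the check.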